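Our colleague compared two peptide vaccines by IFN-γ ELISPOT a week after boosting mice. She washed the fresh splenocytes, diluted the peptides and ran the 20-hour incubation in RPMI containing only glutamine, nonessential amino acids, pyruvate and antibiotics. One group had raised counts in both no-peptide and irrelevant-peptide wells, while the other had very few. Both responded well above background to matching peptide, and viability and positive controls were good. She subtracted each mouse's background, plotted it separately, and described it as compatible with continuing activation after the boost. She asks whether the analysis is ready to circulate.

The analysis is ready. Background confined to one immunization group can arise when a proprietary medium contains albumin or other added ingredients to which that group's primed cells respond. In that setting, clean wells from the other group give no reassurance, and the same cells should be compared in the proprietary medium and base RPMI.

Her cells, however, were handled and assayed in base RPMI from the start, with no serum, albumin or serum substitute. There is no proprietary component to remove, so a medium comparison is unnecessary. Twenty hours is within the period for which this medium supports splenocyte recall, and her controls show that the cells were functional.

She should keep the usual calculation of matching-peptide spots minus no-peptide spots for each mouse, and compare the groups with the mouse as the unit of analysis. The separate background plot should stay, along with the irrelevant-peptide counts. Her wording is also appropriate, since secretion without added peptide is compatible with continuing activation, although it does not prove it.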